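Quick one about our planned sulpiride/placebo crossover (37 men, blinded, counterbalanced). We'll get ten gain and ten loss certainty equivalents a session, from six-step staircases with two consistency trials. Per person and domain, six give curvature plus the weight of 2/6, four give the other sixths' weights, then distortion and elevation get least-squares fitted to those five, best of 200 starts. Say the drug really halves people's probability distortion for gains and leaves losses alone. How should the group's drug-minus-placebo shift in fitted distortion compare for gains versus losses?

All five weights depend on a curvature estimated from just six certainty equivalents, so any error there carries into the second fit, and individual distortion estimates will be noisy. The 200 starts only protect against local minima.

That shouldn't upset your group comparison, though. A curvature error pushes all five weights the same way, so much of it lands in elevation, while distortion mainly reflects how steeply they rise from 1/6 to 5/6. Six staircase steps resolve about 1/64 of the range, stable fitting bias largely cancels between sessions, and averaging 37 men cuts random error about sixfold. As a rough illustration, halving distortion might move the slope parameter from 0.6 to 0.8, where 1 is linear. Even with an SD of 0.3 for individual differences, that 0.2 shift has a standard error of only about 0.05.

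So expect a clear shift toward linear weighting for gains, roughly the true size, and a shift near zero for losses. The domains are fitted separately, so the gain effect can't leak across.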